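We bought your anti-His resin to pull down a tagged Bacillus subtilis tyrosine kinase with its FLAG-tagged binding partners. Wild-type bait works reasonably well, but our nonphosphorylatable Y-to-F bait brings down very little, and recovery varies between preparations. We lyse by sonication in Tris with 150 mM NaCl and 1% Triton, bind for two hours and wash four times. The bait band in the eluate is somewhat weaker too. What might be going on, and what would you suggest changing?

My best bet is that you're recovering less bait, perhaps because the mutant is less soluble. Alternatively, the partners may need phosphotyrosine. Unphosphorylated BY-kinases can also form rings that might bury the tag or help hold partners. Tail tyrosines help link those rings, so Y-to-F may itself disrupt assembly.

Blot total lysate, cleared lysate, flow-through and eluate for His and FLAG, with wild type alongside. If bait is scarce or pellets, induce at 18 to 20°C and sonicate in short bursts on ice. If it flows through, bind overnight at 4°C or move the tag to the other end.

If FLAG per unit bait remains low, try two quick washes with 0.1% Triton, or crosslink cells with 0.5% formaldehyde for ten minutes. Add 1 mM activated orthovanadate for consistency, except in a phosphatase-treated wild-type control. Losing partners there would support phosphorylation dependence. If they stay, suspect the substitutions and try a Walker A lysine mutant with its tail intact. A reciprocal FLAG pulldown is your fallback.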